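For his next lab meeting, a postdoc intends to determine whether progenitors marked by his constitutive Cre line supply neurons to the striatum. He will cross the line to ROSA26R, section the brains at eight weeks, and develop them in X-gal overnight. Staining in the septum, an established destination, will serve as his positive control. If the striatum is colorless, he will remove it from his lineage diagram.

Treating colorless tissue as outside the lineage is customary, but it can erase genuine descendants, even beside a blue septum. He should first establish that Cre works efficiently in the relevant progenitors before striatal neurons arise, because appropriate drivers label most adult forebrain neurons with ROSA26R. Laboratories report differing coverage, so he should also check β-gal against NeuN. Since limited evidence suggests some neurons go unreported, he needs a separate, age-matched Tau reporter cross. Consistently labeled striatal neurons keep the striatum on his diagram. Otherwise, he should mark it "not detected" and state his conditions.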